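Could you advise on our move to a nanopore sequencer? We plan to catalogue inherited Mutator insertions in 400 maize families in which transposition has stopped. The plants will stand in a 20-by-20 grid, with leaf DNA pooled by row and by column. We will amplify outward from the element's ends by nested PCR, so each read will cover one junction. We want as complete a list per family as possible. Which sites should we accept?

The usual filter demands both junctions and heterozygote-level counts, which risks discarding many real insertions. In maize Mutator libraries from high-cycle nested PCR, about a quarter of sites show only one end, and different insertions span a several-hundredfold range, presumably through unequal amplification. Yet an insertion detected in both its pools usually agrees within twofold. Your platform could change the picture, so first tabulate reads per end at each site.

Sample opposite leaves for rows and columns, which ought to confine a somatic insertion to one pool. Shift reverse-read starts eight bases left, sum the ends, and divide by each pool's total reads. Provisionally assign any site found in exactly one row and one column to that family, whatever its end balance, abundance or agreement between pools.

Before settling the filter, test about 20 one-ended or weak calls and about 20 strong, two-ended calls by locus-specific PCR. Use several siblings each, since many insertions segregate. If the classes confirm about equally often, keep both. Otherwise, raise the read minimum or confirm the weaker class individually.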